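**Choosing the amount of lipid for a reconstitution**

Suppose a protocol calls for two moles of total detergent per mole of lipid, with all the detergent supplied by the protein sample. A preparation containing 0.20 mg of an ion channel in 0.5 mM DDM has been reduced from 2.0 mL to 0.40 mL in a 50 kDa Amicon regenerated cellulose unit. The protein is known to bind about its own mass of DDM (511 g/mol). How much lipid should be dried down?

The lipid requirement follows from the detergent inventory, whose least obvious entry is the free detergent left by the spin. Although DDM micelles weigh about 70 kDa, comparing that mass with the cutoff does not predict their fate. Dilute DDM accumulates in this device and in 30 kDa polyethersulfone (PES) units, but passes essentially freely through 50 kDa Vivaspin PES.

1. **Choose an empirical concentration factor.** The factor cf runs from zero, for unchanged concentration, to one, for complete retention. It must match the device, detergent and starting concentration. Roughly 0.6 suits this case.

2. **Calculate free detergent.** For an n-fold concentration, final = initial × [1 + cf × (n − 1)]. Here that is 0.5 × 3.4 = 1.7 mM, or 0.68 µmol in 0.40 mL.

3. **Add bound detergent.** This stays with the protein in any device. The 0.20 mg bound here is 0.39 µmol, making about 1.1 µmol altogether.

4. **Convert to lipid.** Half the total is about 0.54 µmol. Assuming complete retention would call for 0.70 µmol, while a sample from the 50 kDa PES unit would need only 0.30 µmol.

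5. **Top up if more lipid is wanted.** Set the detergent target accordingly and use stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

6. **Verify the factor.** Spin buffer alone in the same way and assay feed, retentate and filtrate. The amounts should balance, and cf = (final − initial) / [(n − 1) × initial]. Proton NMR against 1 mM DSS is suitable. Compare integrals per proton, correct for dilution, and use the one-proton maltoside signal at 5.34 ppm, which is detectable above about 0.2 mM.

Available factors rest on few devices and little replication. Assay the real sample where possible, especially if abundant protein, lipid or fouling might increase retention.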